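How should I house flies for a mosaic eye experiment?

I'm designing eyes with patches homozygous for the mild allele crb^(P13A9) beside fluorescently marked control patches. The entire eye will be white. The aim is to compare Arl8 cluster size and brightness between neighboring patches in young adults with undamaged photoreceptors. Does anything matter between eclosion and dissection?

Most people would dim the lamps to spare white eyes, but that may hide this light-dependent change. Constant bright light also fails, because it makes control photoreceptors form clusters. In white-eyed flies with this allele, bright days with dark nights can reveal larger, brighter clusters without obvious rhabdomere loss. The minimum brightness is unknown.

Give your mosaics 12 hours at 2,100–2,500 lux and 12 in total darkness, for five days at 25°C on cornmeal food. Dissect about six hours after lights-on, and compare patches only after confirming intact rhabdomeres.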